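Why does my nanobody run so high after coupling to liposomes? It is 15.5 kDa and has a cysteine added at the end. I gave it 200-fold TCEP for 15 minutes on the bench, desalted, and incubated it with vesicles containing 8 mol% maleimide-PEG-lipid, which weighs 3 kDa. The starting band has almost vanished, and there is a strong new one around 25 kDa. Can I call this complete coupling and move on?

The usual reading is to count the vanished starting band as success and blame the height on PEG, but that overlooks how many lipids each protein carries. Divide the mass shift by the lipid mass: (25 − 15.5) / 3 is about three. Your TCEP treatment has probably opened the buried disulfide, giving three thiols for the crowded maleimides to capture. A dimer would run nearer 30 kDa.

Repeat with 200-fold TCEP for 5 minutes at room temperature or 15 minutes on ice, and desalt immediately. Use 4 mol% maleimide-PEG-lipid with 4 mol% methoxy-PEG-lipid. Going down to 1–2% can leave half or more of the protein uncoupled.

Run quenched, undialyzed samples beside free nanobody and your original preparation. Look for a dominant band near 18.5 kDa with little free protein. If milder reduction alone shifts material into that band, over-reduction is the likely explanation.

This interpretation rests on gels of one nanobody, so use mass spectrometry if the count matters. Extra anchors have not been shown to harm binding, so test yours on cells.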